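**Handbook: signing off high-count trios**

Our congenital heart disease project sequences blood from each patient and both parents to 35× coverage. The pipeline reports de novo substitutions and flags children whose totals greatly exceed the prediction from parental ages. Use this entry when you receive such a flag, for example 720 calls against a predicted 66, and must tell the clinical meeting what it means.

Most people would first order Sanger confirmation on the same DNA. That can endorse a false result, because a deletion in a dominant parental blood clone hides inherited alleles from both assays.

1. **Plot the calls by coordinate.** This is the key step, since hidden inheritance is regional and hypermutation is genome-wide.
2. **Compare each parent's heterozygous-to-homozygous ratio in any cluster with other project samples.** A sharp deficit identifies the parent. Adequate depth is no reassurance, as one copy remains after deletion and two after copy-neutral loss.
3. **Inspect that parent's reads at passed and failed sites.** Residual normal cells leave occasional alternate alleles.
4. **Request another parental tissue if uncertain.** Inherited sites should be heterozygous there.
5. **Recount outside the affected region.** If the total matches the age prediction, report no evidence of an elevated germline rate.
6. **Refit the age model without artifactual or poor-quality trios.** Their totals can keep real outliers from being flagged.

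Present a case as possible hypermutation only when a dispersed excess survives these steps.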